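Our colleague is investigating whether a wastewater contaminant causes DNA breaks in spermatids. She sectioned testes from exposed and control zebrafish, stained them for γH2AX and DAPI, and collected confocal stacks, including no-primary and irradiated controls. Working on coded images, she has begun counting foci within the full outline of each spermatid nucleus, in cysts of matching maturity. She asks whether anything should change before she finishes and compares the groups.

Her scoring region is appropriate. Whole-nucleus counts deserve a second look when spermatids have a developing acrosome lying against the chromatin, as in mice, because anti-γH2AX may cross-react with it. Even there the evidence is thin and labs disagree. Someone scoring mouse sections should check with an acrosome marker, since no-primary and sex-body controls cannot reveal the problem, and mask only the stages that show overlap.

These sections, however, come from zebrafish, whose spermatids form no acrosome. That source of signal is absent, and trimming the nuclear edge would simply throw away chromatin and any real foci in it. She can finish as she began.

1. She should keep acquisition settings constant across groups and avoid saturation, so that the images are comparable.
2. She should continue matching cysts by maturity and leave out spermatocytes, whose programmed meiotic breaks also produce γH2AX.
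3. She should use the complete DAPI mask, following foci through individual planes so that signal from a tightly packed neighbor is not assigned to the wrong cell.
4. She should fix the focus threshold before decoding the images. A spot reaching twice the nucleoplasmic background in two planes is a reasonable first setting, which she can adjust against her untreated and irradiated samples.
5. She should calculate foci per nucleus and the fraction of positive cells for each fish, noting any nuclei she could not resolve. Cells from one fish are not independent replicates, and the analysis should also account for shared tanks.
6. If the groups differ, she should corroborate the finding with a separate γH2AX antibody and TUNEL or a comet assay, because γH2AX reports a response to breaks and does not measure them directly.

Her existing stacks are sufficient for the planned count, and she can go ahead with it.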